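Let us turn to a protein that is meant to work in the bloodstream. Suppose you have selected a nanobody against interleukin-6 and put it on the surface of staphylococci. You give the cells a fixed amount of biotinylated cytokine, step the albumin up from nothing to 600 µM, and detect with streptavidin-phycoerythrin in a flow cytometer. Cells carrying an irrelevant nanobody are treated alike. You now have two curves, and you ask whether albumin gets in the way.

What would "no interference" look like? Most of you would draw a horizontal line. Yet at the top of this range, albumin can make cytokine-binding cells brighter even when their protein has no affinity for albumin. Your irrelevant nanobody stays on the floor, because the effect needs bound target. Subtract it and the slope survives.

So you need a third curve. Take an unrelated protein that binds interleukin-6 and ignores albumin, and put it through every albumin concentration, using a display tag that also ignores albumin. That curve is your baseline. If your nanobody rises alongside it, binding is retained. If yours stays horizontal while the baseline rises, you may be looking at partial competition.

For a number, remove background, divide by display, and scale each curve to its own albumin-free point. Then divide the nanobody's curve by the baseline. One means equal tolerance.

Be modest about this. The rise has little documentation, its cause is unknown, and the division is unvalidated. It assumes both proteins gain by the same factor, so aim for similar occupancy and see whether a second baseline protein agrees.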